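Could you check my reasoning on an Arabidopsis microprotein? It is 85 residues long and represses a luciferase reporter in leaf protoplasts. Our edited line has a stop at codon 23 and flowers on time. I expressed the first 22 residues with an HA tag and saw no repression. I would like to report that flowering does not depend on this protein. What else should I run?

Testing a tagged fragment is customary, but your plants make an untagged one. A peptide this short can apparently keep full activity yet lose it when HA is attached. That possibility rests on one protein, so check yours.

Assay wild type, the exact untagged allele, empty vector and a null that makes no peptide, with every in-frame start removed. From normalized luciferase signals, calculate (null − mutant)/(null − wild type). Near zero supports lost repression, while near or above one indicates retention. Score flowering in a true null before calling the protein dispensable.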